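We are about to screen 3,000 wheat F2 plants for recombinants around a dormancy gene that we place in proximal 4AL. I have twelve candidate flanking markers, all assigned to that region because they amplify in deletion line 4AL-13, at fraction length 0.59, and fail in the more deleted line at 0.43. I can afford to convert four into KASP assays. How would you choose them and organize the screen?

All twelve assignments depend on presence in 4AL-13, which can carry a hidden subtelomeric fragment. Markers there would give exactly your pattern while lying far from your gene. Before ordering assays, run the candidates across the whole 4AL series, including a line broken just beyond 0.59. Keep only those also present in every less deleted line, retesting isolated failures. Work out line contents and breakpoint order from the scores, since published fraction lengths can misrepresent both. Then confirm the survivors against the assembly and convert two on each side for your screen.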